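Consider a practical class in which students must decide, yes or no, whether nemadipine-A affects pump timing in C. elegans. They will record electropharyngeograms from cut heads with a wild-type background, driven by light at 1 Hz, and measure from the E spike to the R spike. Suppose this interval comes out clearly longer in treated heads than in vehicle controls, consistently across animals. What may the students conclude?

They may conclude that the drug affects pump timing. The E-to-R interval runs from the onset of contraction to repolarization of the corpus, so a clear increase is itself a change in timing.

More work is needed when this interval appears unchanged. In paced wild-type worms, nemadipine-A prolongs contractions on video, while cut heads treated briefly at a lower dose can give a flat E-to-R. Laboratories differ in what they find, so anyone with such a null result should check it by measuring to the terminal bulb's later r spike on the same pumps, or by filming the grinder.

Here the interval has plainly moved, and the assignment asks only whether timing is affected. Nothing that happens after R could undo that answer, so neither extra scoring nor video is required.

The students should average E-to-R within each head, compare the groups with a two-sided test using animals as replicates, and give the difference with its confidence interval. Their report should state that nemadipine-A alters pump timing, lengthening E-to-R.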